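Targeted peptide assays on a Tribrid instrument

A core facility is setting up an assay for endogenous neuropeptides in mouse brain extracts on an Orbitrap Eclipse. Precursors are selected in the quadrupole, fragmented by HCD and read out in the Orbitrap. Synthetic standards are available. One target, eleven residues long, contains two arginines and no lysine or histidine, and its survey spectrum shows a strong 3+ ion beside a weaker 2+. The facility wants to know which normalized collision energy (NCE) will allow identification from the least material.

The energy a peptide needs depends strongly on whether its basic side chains can hold all its protons. Add up its arginines, lysines and histidines at any position, omitting the N-terminal amine. An ion with more charges than this sum is called overcharged, and its surplus proton is thought to open low-energy routes to backbone cleavage.

A short, overcharged 3+ ion such as this one can perform best in the mid-teens, around half the usual 30. The 2+ ion is not overcharged and should start at 26 to 30, some ten or more units higher. These figures come from the Exploris 480, and the size of the gap is not well established. The chemistry carries over to a Tribrid, but the settings must be determined locally.

1. Classify every precursor and give overcharged ones priority, as they are often the most intense and the most likely to benefit.
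2. Infuse the standards in groups whose precursors fall in different isolation windows.
3. Step each charge state from NCE 4 to 42 at intervals of 2, collecting five scans per value in shuffled order.
4. Exclude precursor-derived peaks and fragments of fewer than three residues.
5. Average the replicates and sort the fragments by intensity at each value. The optimum is where the fifth has its highest absolute intensity.
6. Verify that this signal falls both above and below the optimum. Compute gain as fifth-ranked intensity at the optimum divided by that at NCE 30. The benefit is clear when gain reaches 1.5 and a one-sided Welch's test gives p below 0.05.
7. Establish the dominant charge under LC-MS conditions and collect reference spectra at its optimum.

It may seem that scoring the fifth fragment should keep the optimum in the twenties. However, an overcharged ion can yield a whole set of abundant, specific fragments well below 20. Raising the energy until the precursor disappears can break these into small, uninformative pieces.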